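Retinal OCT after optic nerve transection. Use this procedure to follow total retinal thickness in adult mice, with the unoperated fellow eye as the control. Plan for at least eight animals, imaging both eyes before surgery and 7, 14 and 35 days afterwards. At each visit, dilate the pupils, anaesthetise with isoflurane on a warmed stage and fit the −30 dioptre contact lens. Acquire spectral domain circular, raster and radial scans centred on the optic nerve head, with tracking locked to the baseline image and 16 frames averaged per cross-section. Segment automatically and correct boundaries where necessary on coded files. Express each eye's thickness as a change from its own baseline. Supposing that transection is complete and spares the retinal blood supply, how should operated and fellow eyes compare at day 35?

I first need to know how much tissue can disappear. Complete transection kills most ganglion cells within about two weeks, and by day 35 their somata, dendrites and axons should be largely cleared. That thins the nerve fibre, ganglion cell and inner plexiform layers. With the circulation intact, the outer retina and most other inner retinal cells remain, so I'd estimate a loss of roughly 10 to 20 micrometres from a retina a little over 200 micrometres thick.

Could differences between sessions mimic or hide that? Thickness varies with distance from the nerve head, and tilt, contact lens placement and boundary selection all add error. But tracking returns the scan to its baseline position, averaging sharpens the boundaries, and coded correction keeps errors from favouring one eye. Contact lens magnification mainly affects lateral scale, leaving axial thickness largely alone. I'd expect residual variation of roughly a few micrometres per eye. To change the conclusion, it would have to be several times larger and consistently tied to the operated side across eight animals, which seems unlikely.

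I also consider swelling and glial reaction, which could offset tissue loss. They may blunt the change at day 7, but should be small by five weeks. The fellow eye can mount a mild glial response too, though nothing comparable to losing most of its ganglion cells.

At day 35, then, I expect operated eyes to be clearly thinner than both their own baselines and the fellow eyes, by roughly 5 to 10% of total thickness, with the loss concentrated in the inner retina. Fellow eyes should stay within a few micrometres of baseline. The procedure should resolve this difference, which is modest because ganglion cells make up only a small share of retinal thickness.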